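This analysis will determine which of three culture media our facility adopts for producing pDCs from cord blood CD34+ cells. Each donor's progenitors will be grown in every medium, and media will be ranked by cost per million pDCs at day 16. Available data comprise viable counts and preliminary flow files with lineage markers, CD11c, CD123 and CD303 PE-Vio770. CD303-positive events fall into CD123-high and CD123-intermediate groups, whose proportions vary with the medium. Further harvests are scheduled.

CD303 specificity will be established before any ranking. Intermediate cells can bind the antibody nonspecifically, probably through CD64, despite conventional Fc blocking or an Fc-engineered reagent. An FMO omits the antibody and cannot detect this. Including these cells inflates yield by roughly (high + intermediate)/high, potentially severalfold, which could make a poor medium look cheapest.

1. We will divide cells from each medium among no block, our current block, purified human IgG, TruStain FcX, and IgG plus FcX. The combination is the key condition, since it should remove most false signal while sparing true staining. Because cyanine tandem dyes can also bind cells, we will add IgG plus monocyte blocker.

2. Each blocker will start at 2.5 µL in 50 µL total, with IgG titrated. After 15 minutes at room temperature, antibodies will be added without washing.

3. Within live, lineage-negative, CD11c-negative cells, we will record CD303 intensity and percent positive separately for each CD123 group. The condition that minimizes intermediate signal while preserving CD123-high staining will be used throughout.

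4. Intermediate cells that lose their signal will be reported as CD303-negative. Persistent signal will require CLEC4C mRNA confirmation in sorted subsets. Where restaining is impossible, it will be labeled unverified and possibly nonspecific.

5. Yield will equal the viable count multiplied by the fraction of live cells that fall in the parent gate, are CD123-high and retain CD303. Media will be ranked within donors by cost divided by yield in millions.

6. To check function, we will prime with IFN-β and IFN-γ for 24 hours, stimulate with CpG-A for 5–12 hours and measure intracellular IFN-α. We expect a minority of high cells and almost no intermediate cells to respond. Yield gates will not be assumed to transfer, because activation can lower CD123.

Some intermediate cells may mature later, but the fraction will not be credited as pDCs or precursors. Support for this approach is narrow and CD64's role is inferred, so our own blocking comparison will govern the choice.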